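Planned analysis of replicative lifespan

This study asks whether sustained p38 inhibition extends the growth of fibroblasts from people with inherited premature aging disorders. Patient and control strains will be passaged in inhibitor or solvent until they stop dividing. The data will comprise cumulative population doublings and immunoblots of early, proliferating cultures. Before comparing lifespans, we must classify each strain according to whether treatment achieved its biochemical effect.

Classification will rest on total MK2 blots, since p38 acts directly on MK2. A strain will count as inhibited if its solvent sample shows a doublet at roughly 45–50 kDa and treatment eliminates the upper, activated species while preserving the lower. Strains lacking a baseline doublet will remain unclassified.

Phospho-HSP27 (Ser82) will not overrule this decision. Other kinases target that residue, and SB203580 can leave it undiminished in inhibited Rothmund–Thomson cells while lowering it in controls. Because the generality of this pattern is unknown, we will report agreement between the markers strain by strain.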